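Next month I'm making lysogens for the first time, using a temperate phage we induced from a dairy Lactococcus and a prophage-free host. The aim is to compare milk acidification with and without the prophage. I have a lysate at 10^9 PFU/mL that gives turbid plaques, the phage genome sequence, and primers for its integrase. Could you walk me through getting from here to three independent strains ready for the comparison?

Pick survivors from turbid zones, then prove they carry the prophage. Grow three separate host colonies in GM17 at 30°C. Spot 10 µL of lysate onto a soft agar lawn of each, with 10 mM calcium chloride, and incubate overnight.

Streak from each spot and purify eight colonies through three restreaks to reduce free phage. Screen by integrase PCR, but treat positives as provisional, since traces of phage or lysate DNA may still amplify after restreaking. Confirm integration across an attachment junction, using your genome to locate the likely attP beside the integrase. If bands are faint, check by qPCR for roughly one or more integrase copies per chromosome.

True lysogens should resist reinfection and release phage after mitomycin C induction (try 0.5 to 2 µg/mL at OD600 0.2). Freeze one per starting culture in 20% glycerol, alongside its parent.

Before comparing acidification, check that all retain lactose utilisation and proteinase, since these plasmids are easily lost. Substituting lactose for glucose throughout helps.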